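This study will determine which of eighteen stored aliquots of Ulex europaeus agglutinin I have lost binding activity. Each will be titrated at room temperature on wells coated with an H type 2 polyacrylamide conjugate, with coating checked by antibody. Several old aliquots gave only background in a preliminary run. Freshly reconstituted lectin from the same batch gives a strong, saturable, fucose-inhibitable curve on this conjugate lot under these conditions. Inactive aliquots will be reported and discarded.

The analysis will use the polyacrylamide conjugate alone. A second carrier, cold incubation and natural material are needed when a blank could mean that an untested conjugate presents its glycan unsuitably. Here, fresh lectin already binds this exact conjugate at the assay temperature, so the presentation is known to work.

Every plate will include fresh lectin and glycan-free polyacrylamide. We will subtract the carrier signal and compare curves at matched protein concentrations. Aliquots that remain at background while the reference binds normally will be reported as having no detectable activity.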